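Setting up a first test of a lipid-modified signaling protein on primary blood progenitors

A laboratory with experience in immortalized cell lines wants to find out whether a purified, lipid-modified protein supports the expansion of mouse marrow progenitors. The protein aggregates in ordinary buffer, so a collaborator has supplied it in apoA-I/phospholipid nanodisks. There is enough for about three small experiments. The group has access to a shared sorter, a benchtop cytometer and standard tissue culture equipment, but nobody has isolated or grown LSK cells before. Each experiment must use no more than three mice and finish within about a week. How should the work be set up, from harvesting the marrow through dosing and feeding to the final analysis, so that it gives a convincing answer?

Compare loaded disks with empty disks and buffer in three independent sorts. Empty disks can themselves raise total and LSK numbers in serum and SCF, so match them for lipid composition and for lipid and apoA-I dose. Rehearse once without protein, and confirm activity on a responsive cell line if possible.

Flush femurs and tibias from two or three 8 to 12 week old C57BL/6 mice into cold PBS with 2% serum. Filter, deplete lineage-positive cells magnetically, and sort live, lineage-negative, Sca-1-positive, c-Kit-high singlets. Expect roughly 10,000 or more per mouse.

Seed 1,000 cells in 200 µl per round-bottom well, in IMDM with 10% serum and 50 ng/ml SCF, remixing frequently and filling edge wells with PBS. Run triplicates at three doses spanning tenfold either side of the expected active concentration, with empty disks at each. Include SCF, TPO and Flt3 ligand as a positive growth control. If serum background is high, switch to serum-free medium with SCF and TPO.

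Gently replace half the medium on days two and four, including fresh disks. On day six, use counting beads, a viability dye, CD45 and the LSK markers, checking disks alone for background events.

Report absolute live and LSK numbers, treating each sort as one replicate. Loaded over empty disks gives the protein's added effect, and empty disks over buffer gives the carrier's, which may vary with medium and dose. Use the first experiment to choose the dose and the others to confirm it. Culture distorts surface markers, so add methylcellulose colony assays if you can allow another 7 to 10 days.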